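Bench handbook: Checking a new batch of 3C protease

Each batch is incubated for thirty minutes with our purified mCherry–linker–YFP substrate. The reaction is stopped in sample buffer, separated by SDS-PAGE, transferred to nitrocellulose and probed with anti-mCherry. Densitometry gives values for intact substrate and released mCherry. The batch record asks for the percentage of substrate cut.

Entering the raw band ratio could fail a good batch, because under-detection of released mCherry can make cleavage look severalfold lower.

1. Run equal amounts of fully cut and uncut substrate beside the reaction. Divide the cut standard's product signal by the uncut standard's signal to get k, their relative response.
2. Record P/(P + kU), using product signal P and intact signal U. If k were 0.1, an apparent 10% would mean 53%.
3. Confirm with an anti-GFP blot and FRET loss scaled between those standards, since FRET needs no transfer.

This bias is not widely characterized, so never borrow k.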